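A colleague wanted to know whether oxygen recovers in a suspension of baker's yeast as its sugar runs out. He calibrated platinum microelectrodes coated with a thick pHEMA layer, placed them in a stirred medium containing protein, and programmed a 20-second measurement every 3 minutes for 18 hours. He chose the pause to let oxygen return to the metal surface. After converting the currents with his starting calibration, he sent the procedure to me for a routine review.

This record cannot yet establish the size of any recovery. His schedule applied 360 pulses, and pulsing under thick pHEMA can itself raise the current. At roughly 0.1% each, they could add about a third, however sensible the pause looks on diffusion grounds. Protein fouling pushes sensitivity down, so even an unchanged final air calibration could conceal both effects.

He should repeat the run with far fewer pulses. The shortest acceptable interval equals gain per pulse multiplied by duration, divided by tolerable drift. For a 3% limit, that is 0.1 × 1,080 / 3, or 36 minutes. Hourly sampling would be a sound default.

Because the coefficient is tentative, he should first run three or more sensors at 36 minutes and as many hourly, for 18 hours in protein-free buffer at fixed oxygen and temperature. Dividing each percentage increase by the pulse count will test it. Fouling needs its own check in cell-free medium, with sparse readings and a buffer control. I would not apply one correction to the existing traces, since frequently pulsed sensors diverge.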